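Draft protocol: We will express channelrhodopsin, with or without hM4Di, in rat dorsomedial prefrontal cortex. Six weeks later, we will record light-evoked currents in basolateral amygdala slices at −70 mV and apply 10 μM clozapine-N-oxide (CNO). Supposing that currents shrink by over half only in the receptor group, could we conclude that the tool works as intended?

Comments: A receptor known from cell bodies is acting at terminals, where different machinery can produce a different outcome. The normally excitatory hM3Dq can weaken neighboring ventromedial inputs by about a third. That effect is unexplained and inconsistent across labs, so its users should check the direction.

That reversal requires an intended activator, and this protocol contains none. Your receptor is Gi-coupled, and inhibits these terminals as expected. Your conclusion would stand.

1. Record five stable baseline minutes.
2. Apply CNO and average the final five minutes.
3. Compare percentage changes between groups, and report the supposed decrease as successful inhibition in slices.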